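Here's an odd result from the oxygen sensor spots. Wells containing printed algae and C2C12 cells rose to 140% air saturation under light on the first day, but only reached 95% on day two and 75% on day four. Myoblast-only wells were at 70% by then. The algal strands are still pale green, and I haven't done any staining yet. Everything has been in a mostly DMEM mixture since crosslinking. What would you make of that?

Most likely the algae are fading, since they're now barely above the myoblast-only wells and healthy strands usually darken by day four. Going straight from crosslinking into mammalian medium is my main suspect, as it can kill algae that seem fine at first, though multiplying myoblasts could also be masking production.

Compare oxygen over 30 minutes each of light and darkness:

- Little difference means inactive or sparse algae. Next time, soak the prints in ammonium-free algal medium for a full five minutes immediately after crosslinking. This protects strontium-set Scenedesmus, but your system may differ, so compare with unsoaked prints and check myoblast viability. If they still fade, give the algae one or two days in algal medium before adding myoblasts, or reduce the DMEM fraction as far as the myoblasts tolerate.
- A sharp fall in darkness that reverses under light means demand has caught up. Halve the myoblasts or double the algae.

Before staining, return one construct to algal medium under the same lamp. Greening within several days points to the medium and clears the lighting.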